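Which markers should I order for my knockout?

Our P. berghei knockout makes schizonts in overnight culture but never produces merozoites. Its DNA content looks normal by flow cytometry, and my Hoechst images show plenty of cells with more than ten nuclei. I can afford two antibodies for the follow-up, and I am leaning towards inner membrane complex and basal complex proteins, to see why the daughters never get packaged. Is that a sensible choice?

Best answer: Ordering now could commit you to studying packaging when the final nuclear division has failed. Chromosomes separate inside an intact envelope, so one undivided nucleus can show several Hoechst spots.

First count nuclear bodies on Giemsa smears and, separately, Hoechst foci from the same late cultures. Within each stain, compare the fractions of knockout and control schizonts exceeding ten. Many foci with few Giemsa nuclei suggests segregation without division. Evidence for this reading is limited, and Giemsa can merge crowded nuclei, so make one antibody a nuclear envelope marker.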